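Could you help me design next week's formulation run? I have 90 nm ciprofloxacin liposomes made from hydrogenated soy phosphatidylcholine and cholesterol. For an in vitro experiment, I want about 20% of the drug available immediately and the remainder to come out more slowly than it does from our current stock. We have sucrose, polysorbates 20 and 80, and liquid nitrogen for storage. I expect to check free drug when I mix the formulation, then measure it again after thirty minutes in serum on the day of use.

Use 0.1% polysorbate 20, freeze once in liquid nitrogen, and take your baseline after thawing. That should free about a fifth of the drug and roughly halve early release of the rest. Most of the burst appears only after freeze-thaw, so a baseline taken at mixing would make it look like fast release in serum. Skip polysorbate 80, which in bench experience leaves agglomerated lipid despite sucrose.

1. Bring the stock to 12.5 mg/mL drug and 90 mg/mL sucrose at pH 6.0, giving about four parts sucrose to one of lipid by weight.
2. Mix in the polysorbate 20 and let it stand for thirty minutes.
3. Freeze 1 mL aliquots, reserving unfrozen and surfactant-free frozen controls.
4. Thaw at room temperature and vortex. Work promptly, since external drug crystals can appear within a day.
5. Determine percent free drug at zero (R0) and thirty minutes (R30) in 50% serum at 37°C.

Proceed with the batch when R0 is near 20% and the rate, 100 × (R30 − R0)/(100 − R0), is clearly below the unfrozen control's.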